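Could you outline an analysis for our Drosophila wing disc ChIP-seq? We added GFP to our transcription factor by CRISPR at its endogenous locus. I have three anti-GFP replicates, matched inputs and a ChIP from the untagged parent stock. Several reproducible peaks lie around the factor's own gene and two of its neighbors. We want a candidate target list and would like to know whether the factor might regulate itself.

A standard analysis will do. Peaks around a factor's gene need special treatment when the tag comes on an added BAC or fosmid that the control lacks. Reads from the extra DNA then align to the source region and can produce misleading calls. Your tag is at the endogenous locus, so the region has no extra copies and needs no exclusion.

1. Align the reads and check library complexity and enrichment.
2. Call peaks for each replicate against its matched input.
3. Remove regions also enriched in the untagged ChIP, which reveals nonspecific pull-down.
4. Keep reproducible peaks, for example by applying IDR to replicate pairs.
5. Discover motifs around the summits and check that they are centrally enriched.
6. Assign peaks to genes, treating the factor's gene and its neighbors like any others.

If the nearby peaks pass these ordinary criteria, keep them. Binding at the factor's own gene makes autoregulation a reasonable hypothesis. To establish it, mutate the bound site and measure the gene's transcription.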